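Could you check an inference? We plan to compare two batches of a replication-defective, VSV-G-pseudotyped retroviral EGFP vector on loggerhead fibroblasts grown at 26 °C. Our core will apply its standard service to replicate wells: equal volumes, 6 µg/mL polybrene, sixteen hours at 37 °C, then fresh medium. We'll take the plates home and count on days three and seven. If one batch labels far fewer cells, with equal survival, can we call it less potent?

With cool-grown cells and a mammalian tool, I first check whether the tool had suitable conditions, since a sound reagent can seem feeble when it is too cold. These fibroblasts transduce poorly at 26 °C, probably because the vector's enzymes need warmth, and low counts obtained that way could condemn a usable stock.

For that to happen, however, the infection itself has to be cool. Your core's routine already falls within the 12–20 hours at 37 °C that these cells tolerate and that favours delivery. Both batches get a fair test, so a consistent shortfall does mean less functional vector per volume. Use the service as it stands, resume growth at 26 °C afterwards, and keep the stronger batch.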